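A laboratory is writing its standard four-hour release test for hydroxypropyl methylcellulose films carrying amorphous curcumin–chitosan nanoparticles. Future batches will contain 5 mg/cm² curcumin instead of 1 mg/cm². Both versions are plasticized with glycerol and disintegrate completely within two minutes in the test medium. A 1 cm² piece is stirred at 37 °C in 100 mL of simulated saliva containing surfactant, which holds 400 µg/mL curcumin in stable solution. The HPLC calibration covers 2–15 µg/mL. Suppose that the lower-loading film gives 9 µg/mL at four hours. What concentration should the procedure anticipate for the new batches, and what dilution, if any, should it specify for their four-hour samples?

Start by turning the measured concentration into an amount. A reading of 9 µg/mL in 100 mL means that 900 µg of curcumin is in the medium. The piece contained 1,000 µg, so 90% was released. A new piece contains 5,000 µg, and the same fraction would give 45 µg/mL, with complete release giving 50 µg/mL. The thing to check is whether that fraction has a reason to change.

Curcumin dissolves poorly in water, so you might expect the concentration to hit a ceiling. This medium, however, holds 400 µg/mL, eight times the most the new film can supply. There is ample room for it all to dissolve. For the same reason, the amorphous material will not produce a supersaturated solution that later precipitates. Curcumin can also degrade, but we are told that the solution is stable.

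Next, consider the film. In a film that stays intact, extra particles can change how quickly the drug diffuses out. Both of these disintegrate within two minutes, so the polymer and glycerol have little influence on a reading at four hours. Release then depends on the nanoparticles, and five times as many should each behave much as before. Chitosan may retain a little curcumin, but the existing 90% release suggests that this is a small effect.

Finally, the sample must fit the calibration. A concentration of 45 µg/mL is three times its upper limit. Diluting threefold would leave no margin, whereas diluting fivefold gives 9 µg/mL, near the middle. Even complete release would read only 10 µg/mL, and original concentrations from 10 to 75 µg/mL would all be covered.

The procedure should anticipate about 45 µg/mL and specify a fivefold dilution of the four-hour samples, such as 1 mL made up to 5 mL with test medium. Expect a reading near 9 µg/mL and multiply it by five. You can be confident in this plan.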